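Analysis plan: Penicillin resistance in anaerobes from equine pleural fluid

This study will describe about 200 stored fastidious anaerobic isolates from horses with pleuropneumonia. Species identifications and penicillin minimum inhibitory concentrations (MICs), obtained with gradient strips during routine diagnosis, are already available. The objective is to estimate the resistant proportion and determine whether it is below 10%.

The primary outcome will be resistance by reference agar dilution. Strips can underestimate penicillin MICs in such organisms enough to conceal around half of the resistance, which could reverse our conclusion. Because that magnitude is weakly established, no preset correction will be applied.

We will retest every strip-susceptible isolate, since missed resistance can be found only there, together with all strip-resistant isolates. Both methods will share one breakpoint. Should resources restrict us to a random sample of susceptible isolates, prevalence will be p + (1 − p)q, where p denotes the confirmed strip-resistant proportion and q the resistant proportion of that sample.

Strip performance will be judged against targets of at least 90% agreement within one doubling dilution, at least 90% category agreement, and at most 3% false-susceptible results among reference-resistant isolates, weighted for any sampling.

We will declare resistance below 10% only if the upper confidence limit of the reference estimate is below it. Unconfirmed strip rates will be presented as probable underestimates, however narrow their intervals.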